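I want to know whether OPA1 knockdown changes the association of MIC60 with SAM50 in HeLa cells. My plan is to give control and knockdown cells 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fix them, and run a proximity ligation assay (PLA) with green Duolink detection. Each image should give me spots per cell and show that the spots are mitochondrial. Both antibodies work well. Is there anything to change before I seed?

Seed two parallel sets per condition, and count only the set that never receives MitoTracker. Loading this dye can reduce the PLA spots detected. Equal dosing may not cancel the loss, because uptake depends on membrane potential, which OPA1 knockdown can lower. The evidence is limited and provides no correction factor.

Load the localization set as planned, keeping the counting set and its primary-omission controls free of dye. Fix everything in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, run the assay on both sets together, and mount with DAPI.

For counts, project whole-cell z-stacks, apply one threshold chosen from the negative controls, and divide total spots by nuclei. For location, overlay spots on the red signal in single planes of the stained set, where you may see fewer spots.

Also check whether knockdown changes mitochondrial content. The stained set can supply volume per cell, but if potential differs, measure area by immunofluorescence on extra coverslips. If content changes, additionally report mean dye-free spots per cell divided by mean content per cell.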